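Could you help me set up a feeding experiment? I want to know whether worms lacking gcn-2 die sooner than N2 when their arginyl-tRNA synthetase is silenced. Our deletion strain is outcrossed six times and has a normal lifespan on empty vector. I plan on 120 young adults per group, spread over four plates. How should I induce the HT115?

The usual fear is that a mutant is simply sickly, but its normal lifespan on empty vector answers that. I would think harder about the fact that you are taking away something no animal can live without. A defence can probably make up for a moderate shortage, whereas a drastic one kills whether the defence is there or not.

Your N2 worms can probably show the benefit of having GCN-2 only while there is something to salvage. With the standard 1 mM IPTG, both strains can lose around 40% of their lifespan, giving you a false negative.

So aim deliberately for incomplete knockdown. Start your cultures at 0.25 mM IPTG, with 0.1 and 1 mM alongside as a pilot, and hold induction time and density constant. Match the plates to the cultures at first, since 1 mM plates could restore strong silencing. Then compare the strains, each with identically induced empty vector, at whichever dose costs N2 about 15–20% of its lifespan.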